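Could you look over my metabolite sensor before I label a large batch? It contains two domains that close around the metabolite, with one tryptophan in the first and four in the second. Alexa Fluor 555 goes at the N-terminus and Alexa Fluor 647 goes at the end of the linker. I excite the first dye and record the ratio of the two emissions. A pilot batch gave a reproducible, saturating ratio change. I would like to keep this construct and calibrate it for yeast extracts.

Keep the construct and both labels. Domain order and a second dye become a concern when the signal depends on binding freeing a dye from tryptophan quenching. In that setting, you would start with one N-terminal dye beside the richer domain, because another dye may add quenching that binding never releases.

You excite a donor and measure its emission against an acceptor's, so yours is a FRET sensor. It needs both dyes, and tryptophan counts give you no reason to rearrange it.

Label the batch as you did the pilot, remove free dye, and check the labelling by absorbance. Use donor-only and acceptor-only samples to correct for bleed-through and direct acceptor excitation. Subtract blanks, titrate the metabolite at a fixed sensor concentration, and fit the corrected ratio with a four-parameter logistic curve. Include a solvent control.

For the extracts, measure background without sensor and check recovery of a known metabolite addition. Dilute samples into the steep part of the curve, and recalibrate whenever you label a new batch.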